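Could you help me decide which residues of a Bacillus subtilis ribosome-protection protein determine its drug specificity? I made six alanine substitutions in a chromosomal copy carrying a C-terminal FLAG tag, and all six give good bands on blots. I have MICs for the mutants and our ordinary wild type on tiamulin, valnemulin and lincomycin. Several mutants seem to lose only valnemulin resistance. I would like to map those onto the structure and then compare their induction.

Before mapping anything, measure the FLAG strain without substitutions. A tag can spare resistance to one drug yet cut resistance to an analogue severalfold, so your shared valnemulin defect could belong to FLAG.

Run wild type, unmutated FLAG strain, knockout and mutants together on all three drugs, using twofold dilutions from the knockout's MIC to twice the wild type's. For each drug, report these MIC ratios:

- The tag's cost is wild type divided by FLAG strain.
- Retained protection is FLAG strain divided by knockout.
- The mutation's effect is FLAG strain divided by mutant.

Map only the last ratio, treating a single twofold step as unresolved unless it repeats. A mutant that matches the FLAG strain shows no defect of its own, however far below wild type it falls.

A partly impaired background remains usable if it stays well above the knockout on every drug. Otherwise, redesign the tag. For induction, scale doses to the FLAG strain's MICs, extend them lower for sensitive mutants, and check both growth and blots.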